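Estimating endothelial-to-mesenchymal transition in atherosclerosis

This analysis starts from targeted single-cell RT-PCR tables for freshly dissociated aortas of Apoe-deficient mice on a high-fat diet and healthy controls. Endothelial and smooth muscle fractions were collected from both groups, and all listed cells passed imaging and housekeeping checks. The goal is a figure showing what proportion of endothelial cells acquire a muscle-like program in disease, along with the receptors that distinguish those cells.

These tables come from preamplifying transcripts in cells taken from a muscle-rich wall, so even healthy endothelium may be uniformly weakly Myh11-positive. Excluding positives can erase your denominator, while scoring them as transitioning inflates your numerator.

1. Plot endothelial Myh11 against smooth muscle separately for each condition, because atherosclerosis lowers Myh11 in muscle. Support for the background is slim, so confirm it in your controls.
2. Where a clear gap exists, try a threshold midway between the median Cts. Accept Cdh5-positive cells with later or undetected Myh11, and report overlapping cells separately.
3. Check for Gpr116 and Eltd1 alongside low or absent Lgr6 and Mrgprf, since one marker cannot settle identity. Allow for disease lowering Cdh5, Gpr116 and Lgr6.
4. Never score weak Myh11 alone as transition, because it may be carried-over RNA. Treat cells strong for both lineages as possible doublets needing independent verification.
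5. Recalculate with the threshold moved one or two cycles each way. Distrust receptors that track residual Myh11, since they may reflect muscle material.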